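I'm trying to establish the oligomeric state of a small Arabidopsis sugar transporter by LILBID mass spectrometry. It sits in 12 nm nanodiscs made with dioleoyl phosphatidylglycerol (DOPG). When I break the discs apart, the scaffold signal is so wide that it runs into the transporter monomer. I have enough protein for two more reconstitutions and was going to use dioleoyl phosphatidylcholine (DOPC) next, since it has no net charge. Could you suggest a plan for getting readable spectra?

Use dimyristoyl phosphatidylglycerol (DMPG) for the next reconstitution, with a smaller scaffold if the transporter fits.

Your scaffold peak is probably wide because lipids remain attached. Removing the headgroup's net charge sounds helpful, since salt bridges and hydrogen bonds strengthen without water, but DOPC stays on the scaffold about as well as DOPG. Giving PG short saturated chains can cut the count nearly in half. PC stays high even with those chains. The scaffold mostly touches lipid tails, which may explain the missing headgroup advantage, though that is untested.

Work with empty discs before spending any transporter.

1. Assemble 12 nm DOPG discs, 12 nm DMPG discs and 8 nm DMPG discs. Expect the smaller scaffold to carry a few lipids fewer.
2. Confirm that each gives one symmetric size exclusion peak. Poor assembly can produce misleadingly low counts, and scaffold trimers or tetramers in spectra are another warning.
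3. Measure in negative-ion mode in 50 mM ammonium acetate near pH 7. Increase the laser energy until scaffold monomers with resolved adducts appear, then keep it fixed. Record each bare scaffold too.
4. On a mass scale, take full widths at half maximum and calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. This describes spread. If you need the mean load, divide the centroid shift by the lipid mass instead.
5. Check against the resolved adducts, and call gaps of one or two lipids ties unless replicates separate them.
6. Reconstitute the transporter in the narrowest-peaked formulation that assembles well and has room for it. Confirm activity in that lipid, because lipid changes can alter both function and oligomeric state.

This advice rests on limited evidence from empty discs. Your transporter may hold particular lipids at its own binding sites, so save the last aliquot until you have seen its spectrum.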